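In de novo carotid stenoses of at least 50%, longer lesions can show slightly higher Doppler velocities, although added resistance suggests slower flow. Grading by velocity alone may make a long lesion look tighter than it is. The association is clearer from roughly 7 mm, a tentative cutoff. Results differ between labs, so check it locally before relying on it.

Length may itself raise velocity, or longer plaques may simply be tighter or more irregular. Mean velocity equals flow divided by area, so added resistance alone does not determine jet speed.

The association is known for mostly moderate stenoses, with length from angiography and velocity from one scanner (Toshiba Aplio). It shouldn't be assumed with heavy calcification or contralateral stenosis of at least 50%. With any scanner, record length, which costs little, without changing the grade.

To model velocity where catheter imaging is available:

1. Measure total lesion length (L, mm) in diastole, in the angiographic view where it is longest. This tracks velocity slightly better than only the portion with at least 50% stenosis.

2. Take minimal lumen area (A, mm²) from intravascular ultrasound or angiographic densitometry. Assuming a circle from angiographic diameter can nearly halve the area.

3. Model peak-systolic velocity (PSV) and end-diastolic velocity (EDV), in m/s, against L/A. Starting formulas, whose coefficients may not transfer, are PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63. The ratio fits better than area alone, possibly just because it contains 1/A. Better grading isn't established.

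Before correcting grades, regress log PSV on log area and log length in your own independently imaged cases. You may need 200–300 lesions. Look for a clearly positive length coefficient and better grading than velocity alone in held-out patients. Confirm that duplex lengths agree with angiography.

If these checks pass, first try solving your locally fitted formulas for A. The starting formulas can be inverted only for PSV above 2.02 or EDV above 0.63, respectively, and become unstable near those limits. Never downgrade a long stenosis without local validation, because that could deny someone needed treatment.

The usual reasoning remains right for pressure loss: at a given flow and area, a longer narrowing loses more pressure. Area tracks velocity more closely than length does, and a faster jet still suggests a tighter lumen. Directly measured lumens need no length correction.

Keep validated velocity criteria and confirm borderline cases with other imaging. Add a length correction as a supplement only if your check supports it. If the effect is absent or reversed, drop the formulas, and if it is uncertain, record length without correcting.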